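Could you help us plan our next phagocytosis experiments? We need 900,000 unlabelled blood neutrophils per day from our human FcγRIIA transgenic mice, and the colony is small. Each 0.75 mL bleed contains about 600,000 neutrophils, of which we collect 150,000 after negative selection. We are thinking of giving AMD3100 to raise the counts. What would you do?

Three of every four neutrophils you draw disappear during isolation. In mouse blood, that suggests bound platelets, which probably carry neutrophils into the waste. AMD3100 would shift the population you sample while leaving this loss untouched.

Start by measuring CD41 on Ly6G-positive cells before and after selection. If the starting blood is rich in aggregates, seek approval to deplete platelets in the donors. The usual starting point is anti-GPIbα at about 2 µg/g intravenously, several hours to a day before collection. Your strain needs particular care, because some antiplatelet antibodies trigger shock or thrombosis in it. Agree on the reagent and close monitoring with your veterinarian, and handle the mice gently.

Look for a platelet reduction exceeding 90% by CD41. Then compare the fraction of neutrophils recovered, purity, viability, CD62L, CD11b and phagocytosis against isotype-treated animals. Proceed if you recover more cells without activating them.

A doubling would cut your daily donors from six to three. That is plausible but not well established, so base your breeding plan on your own measured yield.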